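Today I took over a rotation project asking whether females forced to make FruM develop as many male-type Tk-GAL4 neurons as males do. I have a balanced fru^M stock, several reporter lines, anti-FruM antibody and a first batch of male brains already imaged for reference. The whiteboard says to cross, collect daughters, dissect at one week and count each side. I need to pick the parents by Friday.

What will the mothers contribute at fru? If it is a wild-type allele, I should expect too few cells and would underrate what FruM can do. If it is the fru^4-40 deficiency, fru^M daughters should reach the male count of roughly five or six per side. Having one FruM-producing copy apiece does not make those daughters equivalent. So I will build reporter mothers carrying fru^4-40, compare their fru^M/fru^4-40 daughters with males, and score fru^M/+ separately. I will also pass over any reporter containing fru^FLP, since that insertion partly disables the gene.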